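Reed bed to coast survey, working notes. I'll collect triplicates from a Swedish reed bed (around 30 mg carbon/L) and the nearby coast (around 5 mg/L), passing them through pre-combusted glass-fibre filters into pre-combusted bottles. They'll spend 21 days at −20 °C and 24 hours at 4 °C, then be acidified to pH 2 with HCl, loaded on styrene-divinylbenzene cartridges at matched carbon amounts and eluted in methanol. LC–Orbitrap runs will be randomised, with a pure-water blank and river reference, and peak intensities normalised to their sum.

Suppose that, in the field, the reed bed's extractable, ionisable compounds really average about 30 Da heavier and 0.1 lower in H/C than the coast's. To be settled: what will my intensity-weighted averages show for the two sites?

The averages should show the reed bed about 30 Da heavier and about 0.1 lower in H/C than the coast, close to the field difference.

The step I wondered about is freezing. Carbon-rich, humic water can form flocs as ice concentrates the solutes, and these favour large, aromatic material. That would affect the reed bed more than the coast and narrow both gaps. To erase them, though, it would have to remove a substantial, strongly selective share of the compounds I actually measure. The material most prone to flocculate is large and colloidal, and it is poorly recovered from these cartridges and poorly ionised anyway. The Orbitrap signal comes mainly from small, soluble acids of a few hundred daltons, which should largely stay dissolved or redissolve during the day of thawing. Three frozen weeks also leave little opportunity for microbial change, so any storage shift should be small beside the site contrast.

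The sixfold difference in carbon concentration is dealt with by matched loading, which means extracting about six times as much coastal water. The cartridges remove the sea salt, normalisation removes differences in total signal, and randomisation keeps instrument drift from lining up with site.

I'll keep the protocol as planned and report the intensity-weighted mass and H/C for each site with the spread of the triplicates, describing the reed bed's extractable, ionisable material as heavier and more unsaturated.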